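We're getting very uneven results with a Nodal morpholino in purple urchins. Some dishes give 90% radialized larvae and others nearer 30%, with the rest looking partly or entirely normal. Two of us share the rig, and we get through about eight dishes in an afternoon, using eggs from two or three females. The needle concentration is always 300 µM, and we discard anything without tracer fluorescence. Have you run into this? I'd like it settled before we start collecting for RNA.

This is a common pattern, and my best bet is uneven injected volume. A fixed needle concentration doesn't fix the dose, and an embryo can be visibly fluorescent with too little morpholino. Tips clog or get rebroken, and two people rarely judge a bolus alike. Nodal also promotes its own expression, so a partial knockdown can recover.

Agree on a bolus size, roughly a fifth to a quarter of the egg diameter, and check it at the start and end of each dish. Replace needles that drift. Sort embryos at fixed camera settings and keep a defined brightness range. If you still have a poor dish, check whether the normal larvae are the dim ones, which would largely settle it.

The next candidates are differences between females and drift through the afternoon. Eggs age, dishes warm on the stage, and zygotes become harder to inject. Keep everything near 15 °C, and row and fertilize each dish just before use. Morpholino can also come out of solution, so heat it at 65 °C for 5 to 10 minutes and spin it before loading.

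To separate these, spend one afternoon having both of you inject eggs from the same two females, once early and once late, which makes eight dishes. Use one mix, record the needle and time, keep uninjected controls from each female, and score blind. See whether the failures follow brightness, operator, female or time. If they follow the female, use batches with over 95% fertilization and even cleavage, and validate each separately. If even bright embryos escape, try 300, 450 and 600 µM against a matched control morpholino.

For RNA, treat each female as a biological replicate with her own controls. Grow on 30 to 50 siblings from every dish, freeze the samples separately, and process only those whose siblings are about 90% radialized. If injections stay erratic, SB431542 at around 5 µM gives a uniform block, though it also inhibits Activin and TGF-β signaling.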